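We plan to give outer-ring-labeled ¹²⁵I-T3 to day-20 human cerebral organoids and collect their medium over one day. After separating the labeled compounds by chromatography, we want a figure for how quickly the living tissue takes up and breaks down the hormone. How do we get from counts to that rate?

A hasty report would call this pure deiodinase-3 activity, although T3 must first enter the cells.

Medium sampling misses deiodinase-2 when young organoids receive T4, because no detectable T3 emerges. These receive T3, and its product, T2, does reach the medium.

Inner-ring deiodination preserves the outer-ring label, so each labeled T2 represents one labeled T3 consumed. With f as the fraction of medium counts in T2, minus the tissue-free blank:

Rate = f × pmol T3 supplied ÷ hours.

Sample the medium as planned, and report combined uptake and breakdown.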